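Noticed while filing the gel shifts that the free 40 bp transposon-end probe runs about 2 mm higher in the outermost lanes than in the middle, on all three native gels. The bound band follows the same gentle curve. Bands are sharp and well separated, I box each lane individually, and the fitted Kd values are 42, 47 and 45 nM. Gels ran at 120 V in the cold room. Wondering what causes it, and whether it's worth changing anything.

That is ordinary gel smiling, and it isn't worth changing anything for these measurements. The middle of the gel runs slightly warmer than the edges, which shed heat more easily, so DNA in the central lanes travels a little faster. It happens even in a cold room, and it shifts free and bound probe alike, as you see.

Your Kd comes from the fraction bound in each lane, which depends on band intensity rather than position. With sharp, separated bands and individual boxes, a 2 mm curve doesn't affect that, and 42, 47 and 45 nM is very good agreement for gel shifts. I'd report 45 ± 3 nM (mean ± SD, three gels) and file them.

If you ever want a straighter gel for a figure, drop to 80 to 100 V for a little longer, use prechilled buffer and leave the outermost lanes for loading buffer alone.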